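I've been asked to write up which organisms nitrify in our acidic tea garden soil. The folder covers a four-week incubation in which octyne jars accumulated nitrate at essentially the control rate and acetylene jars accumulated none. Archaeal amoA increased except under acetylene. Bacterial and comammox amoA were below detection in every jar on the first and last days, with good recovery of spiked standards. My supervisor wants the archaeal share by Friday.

Nitrate builds up under octyne when archaea keep oxidizing ammonia or when bacteria escape the inhibitor. The second route matters in material such as sediment with an active bacterial population, where it inflates the apparent archaeal share. Here, working assays found no bacterial ammonia oxidizers before or after incubation, so there is no appreciable population to escape. I'll divide the octyne rate by the control rate as usual, attach the replicate uncertainty, and report that archaea account for essentially all the measured nitrification.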